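A spore biologist would naturally assume that the best control for a calcium signal contains no calcium whatever. Yet scavenging it from Clostridioides difficile probably also removes a trace cofactor needed for germination, making the signal look essential. Ordinary buffer with none added is the fairer comparison.

Cell biologists meet something similar in TDP43, a protein that forms droplets and regulates RNA splicing. Replacing all the aromatic residues in its disordered segments harms both activities, but replacing just the phenylalanines blocks droplets while splicing largely survives. Each sweeping removal appears to take out more than the function on trial.

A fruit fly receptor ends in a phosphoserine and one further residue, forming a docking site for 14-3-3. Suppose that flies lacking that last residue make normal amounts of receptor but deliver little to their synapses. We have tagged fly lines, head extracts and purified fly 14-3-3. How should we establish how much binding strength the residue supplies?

The evidence so far would be a single removal, with nothing else that depends on it checked. Any bystander damage is then charged to the favoured mechanism. Docking corresponds to the calcium signal or the droplets, and recognition by a kinase is the possible bystander. A pull-down from heads would combine the two and could inflate the residue's contribution. A gentler removal is hardly available when only one residue is missing, so the measurements must do the separating.

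In a channel tail, this deletion reduces phosphorylation and mimics a binding knockout, although the phosphopeptide is only 3- to 23-fold weaker and remains tighter than a working relative. Whether flies follow suit needs testing. Have both tails synthesised with the phosphate attached, measure the parent's dissociation constant, and plan the mutant's titration around 3 to 25 times that value. Then assess phosphorylation in head extracts on phosphate-affinity gels, with phosphatase-treated and serine-to-alanine controls.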